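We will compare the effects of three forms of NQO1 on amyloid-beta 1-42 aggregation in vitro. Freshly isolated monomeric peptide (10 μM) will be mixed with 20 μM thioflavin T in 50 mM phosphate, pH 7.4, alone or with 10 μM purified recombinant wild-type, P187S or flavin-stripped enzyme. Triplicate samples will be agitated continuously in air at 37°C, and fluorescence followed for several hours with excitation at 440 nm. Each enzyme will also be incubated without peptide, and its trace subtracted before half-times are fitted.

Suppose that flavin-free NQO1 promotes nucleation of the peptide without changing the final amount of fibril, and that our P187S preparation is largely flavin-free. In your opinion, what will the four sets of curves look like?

Let's follow the peptide into the well. It starts as monomer, warms up and meets a constantly renewed air interface, so at 10 μM we expect nucleation within roughly minutes to an hour or two. With flavin-free enzyme present, it has an extra route to nuclei from the outset.

Meanwhile, the enzyme is being shaken in air. Could it oxidise and form artificial seeds? Without NAD(P)H, its flavin stays oxidised and does not cycle to generate peroxide, and dissolved oxygen alone acts slowly. Oxidation would have to produce seeds within the peptide's short lag, which is unlikely. The less stable flavin-free protein may partly unfold or aggregate, but that could be how it promotes nucleation. Its own thioflavin signal should be largely removed by our blanks.

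Wild-type enzyme should mostly retain its tightly bound FAD, which absorbs our excitation light. At 10 μM, we estimate an absorbance of roughly 0.1 per centimetre, dimming the signal by perhaps 10%. Subtraction won't correct that, but constant dimming leaves half-times unchanged.

We therefore expect four rising, broadly sigmoidal curves. Flavin-stripped enzyme should give the shortest lag and half-time, with P187S close to it or slightly later. Peptide alone should rise later, with wild type probably nearby, assuming that it is well loaded with flavin and has no separate effect. All four should reach similar plateaus, with wild type perhaps slightly dimmer. We should add peptide last and read immediately to capture the shortest lags.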